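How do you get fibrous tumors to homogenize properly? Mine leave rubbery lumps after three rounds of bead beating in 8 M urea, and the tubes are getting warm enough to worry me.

Pulverize the tumors frozen before adding urea. The rubbery lumps are mostly collagen, which urea dissolves poorly and small beads bounce off, so more rounds mainly add heat.

1. Chill a steel pulverizer or mortar, spatula and tubes in liquid nitrogen. Crush 30 to 100 mg of tissue to a fine powder, rechilling between strikes. Let any nitrogen evaporate before capping tubes.
2. Add about 1 mL of fresh 8 M urea in 50 mM HEPES, pH 8, per 100 mg, with protease inhibitors and phosphatase inhibitors if needed. Vortex immediately so the powder thaws into buffer.
3. If it needs more, beat with 2.8 mm ceramic or steel beads in reinforced tubes for two 20-second bursts at about 5 to 6 m/s, with a minute or two on ice between them.
4. Probe sonicate at low amplitude for three 10-second pulses, cooling in between, until the lysate is no longer stringy.
5. Spin at 16,000 g for 10 minutes at about 15 °C, since 8 M urea can crystallize when kept cold, and assay the supernatant.

You are right to watch the heat, because warm urea forms cyanate, which carbamylates amines and interferes with digestion and labeling. Aim for room temperature or below. Brief warming has probably done little harm, and for mass spectrometry you can check by searching with carbamylation as a variable modification.

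A small, pale pellet is normal. Re-extract one, and if it gives less than about a tenth of the first yield, stop chasing it. Your existing lumps can be refrozen, crushed and pooled with their original lysates, provided you treat all samples alike.

Without a pulverizer, 20 to 30 µm cryostat sections lyse very well, though you must keep OCT out of mass spectrometry samples. Fine mincing followed by a rotor-stator also works when phosphorylation is less of a concern. At the next harvest, freeze tumors as 3 mm pieces, which shatter much more easily.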